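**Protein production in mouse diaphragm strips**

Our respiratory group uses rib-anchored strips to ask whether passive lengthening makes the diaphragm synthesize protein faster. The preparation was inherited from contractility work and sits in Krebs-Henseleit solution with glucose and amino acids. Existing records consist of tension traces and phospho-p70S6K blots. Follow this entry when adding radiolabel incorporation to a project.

1. Move the strips into high-glucose DMEM (25 mM). In the extensor digitorum longus, this medium reveals a stretch-induced gain in synthesis that Krebs can obscure, even with glucose and 1× MEM amino acids. Phosphorylation increases in either, so our old blots cannot qualify the solution.
2. Treat the first run as validation, because the evidence is narrow and comes from limb muscle. Preincubate for 30 minutes, then try 90 minutes of intermittent 15% stretch beside unstretched strips. Keep the medium gassed and change it every half hour.
3. Spend the final half hour labeling with ³H-phenylalanine (10 µCi/mL, 2.7 mM total phenylalanine). Sample the bath to determine specific activity.
4. Precipitate with 10% trichloroacetic acid and wash at least five times to clear unincorporated label. Divide protein cpm/mg by bath cpm/nmol, then double it for an hourly rate.
5. Proceed when stretch raises that rate, collecting new blots in DMEM so the endpoints match. A stronger band with unchanged incorporation should prompt a review of the medium before anyone calls the diaphragm unresponsive.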